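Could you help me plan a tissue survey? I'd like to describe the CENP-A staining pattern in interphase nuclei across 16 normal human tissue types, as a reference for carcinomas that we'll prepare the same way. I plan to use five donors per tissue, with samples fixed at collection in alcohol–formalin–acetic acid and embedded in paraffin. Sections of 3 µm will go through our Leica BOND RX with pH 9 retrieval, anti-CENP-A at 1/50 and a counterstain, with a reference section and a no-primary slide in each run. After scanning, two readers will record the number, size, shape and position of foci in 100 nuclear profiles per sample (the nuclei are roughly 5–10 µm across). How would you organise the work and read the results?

Could processing move or merge centromeres? Fixation immobilises chromatin before embedding, and the subsequent shrinkage mostly scales the nucleus down. Close neighbours may appear as one spot, but carrying centromeres to the nuclear rim or gathering them into large clusters would require micrometre-scale rearrangement of fixed material. That is unlikely, and your carcinomas will share the same preparation, so the comparison stands.

Keep fixation times consistent, spread tissues and donors across staining runs, and accept a run only if the reference stains as usual and the no-primary slide is clean. Agree scoring rules beforehand, then have both readers score coded scans independently, sampling defined cell types systematically. Record profile diameter alongside focus number, size, shape and radial position. A 3 µm section contains only part of each nucleus, so report foci per profile and expect well under 46.

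Go ahead as planned, summarising by donor (five per tissue) and reporting reader agreement. Patterns that recur across donors form your normal reference, against which you can compare each carcinoma's cell type of origin.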